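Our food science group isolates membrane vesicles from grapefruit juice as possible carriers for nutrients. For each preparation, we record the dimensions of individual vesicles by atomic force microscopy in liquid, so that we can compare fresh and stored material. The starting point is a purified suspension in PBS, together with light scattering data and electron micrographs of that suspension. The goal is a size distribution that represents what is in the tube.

1. Choose poly-L-lysine/glutaraldehyde on mica first, because the support can decide the answer. EDC/NHS on carboxyl/methyl-coated gold sounds milder, but it can hold fewer vesicles, flatten them more and cut apparent diameters by about half. Calculating volumes cannot compensate for burst or uncaptured vesicles.

2. Cleave the mica and add 100–200 µL of 0.01% (w/v) poly-L-lysine for 30 minutes to supply amines. Rinse well with PBS, pH 7.2.

3. Add 100–200 µL of 0.2% glutaraldehyde in water for 30 minutes to provide the linker, then rinse again.

4. Add about 15 µL of vesicles for 30 minutes and rinse. Their buffer must be amine-free, since free amines compete for the linker.

5. Keep the sample under PBS and scan within a day. Tapping mode with a cantilever near 0.1 N/m limits squashing.

6. Record height H and width at half height W for about 100 vesicles. Remove tip broadening with D = W cos θ − 2r(1 − sin θ), where r is the tip radius and θ its half-angle. This approximation requires rounded particles much taller than r.

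7. Estimate suspension diameter as (D²H)^(1/3), which treats each attached vesicle as an ellipsoid of unchanged volume.

8. Plot H/D against that diameter, because round fragments can flatter the mean. A negative slope shows greater flattening of larger vesicles.

9. Compare with the independent sizes, allowing for the bias of scattering toward large particles. Sparse fields lacking large vesicles suggest rupture or selective capture, while normal heights with excessive widths suggest aggregation. If the checks fail, test another support and keep the closer match. This matters because the evidence is slim and comes from exosomes, and fully carboxylated or PEG-coated surfaces may behave differently.

10. Label shapes as immobilized, since H/D of about 0.6–0.7 is usual even on this mica.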